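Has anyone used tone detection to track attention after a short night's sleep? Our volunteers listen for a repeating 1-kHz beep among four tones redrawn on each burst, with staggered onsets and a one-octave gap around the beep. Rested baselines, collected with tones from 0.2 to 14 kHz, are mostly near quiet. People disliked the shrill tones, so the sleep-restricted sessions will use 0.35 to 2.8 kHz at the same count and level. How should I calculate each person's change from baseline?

Collect new rested baselines with the narrower masker. That change alone could raise thresholds by around 20 dB, which you would otherwise attribute to sleep loss.

It is tempting just to subtract 10 log10(old width / new width), using octaves outside the gap, which comes to about 4 dB here. But widely scattered tones let the beep stand out, and packing them into three surrounding octaves largely ends that easy separation. Your best rested listeners could look the most vulnerable to tiredness simply because they have the most room to worsen.

To set levels, test rested volunteers with the four tones within a third of an octave of the beep, leaving level and timing alone. Expect the new baseline near that threshold and begin staircases above it. Express thresholds relative to quiet, then calculate sleep-restricted minus rested values using the same range.

Do not use 20 dB as a correction either, since support for that number is slim. Interleave both ranges during a rested visit to find your own shift.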